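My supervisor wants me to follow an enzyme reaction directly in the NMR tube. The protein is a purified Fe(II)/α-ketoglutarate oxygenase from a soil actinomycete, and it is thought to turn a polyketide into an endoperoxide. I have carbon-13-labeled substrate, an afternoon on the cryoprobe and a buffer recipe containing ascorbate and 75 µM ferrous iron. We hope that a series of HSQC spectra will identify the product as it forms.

Watching the reaction live does not protect the product from the buffer. Free Fe(II) could open an endoperoxide faster than I can record a spectrum, so the first new signals might already belong to a rearranged isomer. A mass check would give false reassurance. My main tube must therefore depend on copurified metal, with no iron added.

I will confirm that the protein was purified without chelators, then use about 10 µM with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5, plus D₂O for the lock. I will follow it at 30 °C for 2.5 hours, aerating between spectra. Only a comparison tube gets 100 µM FeSO₄.

On the bench, I will run one control with 1 mM EDTA and one lacking α-ketoglutarate. Activity in the main tube would not mean that the enzyme needs no metal, and firmly bound iron might survive EDTA too.

Early and late aliquots will go into cold, acid-free methanol for LC-MS. I will compare retention times at every plausible mass, including gains of 31.990 and 47.985 Da. If the supplement substitutes a new peak of equal mass, I will treat it as a possible artifact. A strain blocked at the following step would provide a reference, if we can get one.

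Next I will scale up whichever condition preserves the original product. The case against free iron rests mostly on general peroxide chemistry, so I will challenge a portion with Fe(II) and ascorbate without protein. Because NMR reveals an O–O bond only indirectly, I will also try hydrogenolysis over palladium on carbon, expecting an extra 2.016 Da but allowing for rearrangement or an unusable mixture.

Should the main tube be inactive, I will reconstitute the enzyme with iron and desalt it. Should both tubes give the same products, the original buffer will do.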